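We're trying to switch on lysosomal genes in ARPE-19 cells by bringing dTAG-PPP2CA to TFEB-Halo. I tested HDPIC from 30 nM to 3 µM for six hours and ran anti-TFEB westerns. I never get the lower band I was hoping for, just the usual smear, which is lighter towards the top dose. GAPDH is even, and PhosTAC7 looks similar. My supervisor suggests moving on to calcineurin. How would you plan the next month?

Keep PPP2CA and spend the month changing the bridge. Both your compounds are chloroalkanes, which can lower TFEB-Halo abundance without detectably removing phosphate. Their shared failure therefore doesn't rule out the enzyme.

Start cloning bromoTAG-TFEB now. Meanwhile, repeat your titration with active PPP2CA, H118Q and dTAG alone, adjusting virus to equalise expression. Score the full smear against GAPDH and a phospho-site against total TFEB. Lightening in every line would confirm compound-driven loss.

Next, give the bromoTAG versions of those lines 100 nM BDPIC, which binds non-covalently. Harvest at 15, 30 and 120 minutes, and run lambda-treated lysate alongside. Look for a downward shift with preserved total signal that appears only with compound and active enzyme.

If you see it, confirm association by co-immunoprecipitation and block it with a 10- to 100-fold excess of a non-degrading ligand for either tag. Washout should reverse it within about four hours.

Afterwards, move to endogenous expression and assay your lysosomal genes directly. Induction may be slight even when TFEB enters the nucleus.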